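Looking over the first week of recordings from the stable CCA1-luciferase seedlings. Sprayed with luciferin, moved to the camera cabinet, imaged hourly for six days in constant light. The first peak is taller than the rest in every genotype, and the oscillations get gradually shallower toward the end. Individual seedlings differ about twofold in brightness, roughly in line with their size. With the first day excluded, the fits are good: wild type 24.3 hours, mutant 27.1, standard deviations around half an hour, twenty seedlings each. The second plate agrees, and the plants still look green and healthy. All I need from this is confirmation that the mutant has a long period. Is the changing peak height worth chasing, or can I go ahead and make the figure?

Go ahead and make the figure. A difference of 2.8 hours, with that little scatter and a second plate in agreement, is a clear long period.

The changing peak height is normal. Luciferase accumulates before the seedlings see any luciferin, which inflates the first peak, so you were right to exclude that day. The later damping mostly reflects cells drifting out of phase in constant light, with some substrate depletion. Neither that nor the size-related brightness undermines your period estimates.

I'd divide each seedling's trace by its own mean over the fitted window, then plot genotype averages with error bands and subjective nights shaded. Beside that, show the individual periods with means and 95% confidence intervals, using different symbols for the two plates. Give the fitting method, time window, temperature, light conditions and seedling numbers in the legend. If you need a p value, use a two-way ANOVA with genotype and plate as factors.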